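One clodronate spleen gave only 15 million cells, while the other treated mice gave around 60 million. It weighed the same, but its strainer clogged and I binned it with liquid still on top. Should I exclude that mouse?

Yes, exclude it from the absolute cell counts. The liquid you binned held an unknown share of the cells, and the normal spleen weight supports a processing loss. Don't scale the count up to match the others.

You can probably keep its percentages, provided viability and scatter look normal and you collected enough events. Be more cautious with macrophages and dendritic cells, which can be lost disproportionately in clumps. Serum and histology are unaffected.

Record the clog as the reason, apply the same rule to every group, and check whether including the mouse changes your conclusion.

Next time one clogs, pipette the liquid onto a fresh, prewetted 70 µm strainer and rinse both with 5 to 10 mL of buffer. If it's stringy, add DNase I in EDTA-free medium first.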